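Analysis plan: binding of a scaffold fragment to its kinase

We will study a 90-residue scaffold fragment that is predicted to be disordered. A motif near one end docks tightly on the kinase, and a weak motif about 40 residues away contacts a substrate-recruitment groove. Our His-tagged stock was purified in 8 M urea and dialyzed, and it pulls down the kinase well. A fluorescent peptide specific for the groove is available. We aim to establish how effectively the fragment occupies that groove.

The primary analysis will use newly prepared native material. Even without a predicted domain, local structure may align the motifs for simultaneous binding, and dialysis may not restore it. The pull-down cannot settle this, because the anchor alone could produce it.

1. We will lyse cells cold with lysozyme and purify on nickel resin in 50 mM phosphate, pH 8, and 300 mM NaCl, using 10, 20 and 250 mM imidazole for lysis, washing and elution. Urea, guanidine and heat will be excluded through to storage.

2. A weak-motif deletion and an inactivated-anchor mutant will be prepared identically.

3. Overall dissociation constants will be measured in solution, since washes exaggerate differences in dissociation rate.

4. Groove occupancy, our primary endpoint, will be measured by competition fluorescence polarization. We will determine the probe's Kd for each kinase batch. If it is near 10 µM, we will titrate fragment into 1 µM probe and 4 µM kinase.

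5. From total kinase P, probe L, fragment C and bound probe B, we will calculate free kinase, R = Kd × B/(L − B), and bound fragment, X = P − B − R. The competition constant, Kc = R × (C − X)/X, will be fitted across the titration.

6. We will conclude that the motifs cooperate if Kc approaches the overall dissociation constant and the deletion weakens binding. A much larger Kc, with little effect of the deletion, will indicate anchoring with poor groove occupancy. Similar weakening of every measurement will suggest a general loss of active protein.

7. The urea stock will be used only if it matches native material in competition and has the correct intact mass, since a clipped terminal motif could mimic a conformational defect.

Evidence for such damage is limited and its structural basis is inferred, so step 7 will determine whether our fragment is susceptible.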